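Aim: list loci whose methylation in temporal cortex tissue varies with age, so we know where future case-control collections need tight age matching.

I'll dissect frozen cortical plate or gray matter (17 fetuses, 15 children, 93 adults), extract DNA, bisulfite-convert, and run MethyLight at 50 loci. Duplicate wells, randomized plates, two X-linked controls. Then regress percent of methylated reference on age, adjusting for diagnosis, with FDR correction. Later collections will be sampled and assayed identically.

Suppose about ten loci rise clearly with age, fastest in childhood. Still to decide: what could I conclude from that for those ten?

Bisulfite converts unmethylated cytosine to uracil and leaves methylated cytosine intact. MethyLight then amplifies molecules that are methylated across the primer and probe sites, scaled to DNA input and a fully methylated reference. Each value therefore reflects the share of methylated copies in the whole piece of tissue, pooled across neurons, glia and vascular cells.

That share can rise because cells gain methylation, or because cells already methylated at the locus become more common. The second route is realistic, since glial numbers change considerably from fetal life through childhood, just when the rise is steepest. Would it change my list? It would matter if I wanted to claim that methylation increases within neurons. My aim is to find where age shifts the tissue measurement, and later collections will use the same dissection and assay, so they will carry the same changes in cell mixture. An age imbalance between cases and controls would produce a spurious difference by either route, and age matching is the remedy for both. I don't need sorted nuclei for this purpose.

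Randomized plates keep batch from tracking age, and the adjustment for diagnosis and the FDR correction make clear trends across 125 donors credible.

I could conclude that methylation at these ten loci increases with age in temporal cortex tissue, fastest in childhood, and that all ten belong on the list for tight age matching. Matching should be closest in children, where a gap of a year or two may matter, and by gestational age for fetal samples. Adults can have wider windows where the curves flatten. I'll set each window from the local slope, keeping the expected age effect well below the case-control difference being sought, and retain age as a nonlinear covariate.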